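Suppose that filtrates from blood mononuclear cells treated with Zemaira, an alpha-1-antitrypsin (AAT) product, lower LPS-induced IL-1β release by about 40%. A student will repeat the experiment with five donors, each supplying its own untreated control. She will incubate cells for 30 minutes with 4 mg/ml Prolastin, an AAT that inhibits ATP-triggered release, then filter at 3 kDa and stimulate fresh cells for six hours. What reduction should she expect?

Donor variation is the usual worry, but each donor is compared with his or her own control. The weaker link is that a number obtained with one product is being applied to another.

A specification fixes only some properties of a material, so the rest can change abruptly with its source. One lot of the respiratory inhibitor antimycin A can stop heart-derived cells dividing while others barely slow them, for reasons that remain unknown.

The 40% may similarly belong to Zemaira and not to AAT in general. If so, the student will overestimate her effect, and may read a flat result as poor technique or a refutation.

The analogy cannot supply the new figure, but what is known of AAT can: she should expect roughly zero. Suppression goes with the free thiol on Cys232, which is probably needed to generate the active filtrate. Zemaira's purification includes a reducing step and leaves this thiol abundant, whereas Prolastin has little. Activity against ATP points the wrong way, because that assay favours oxidized AAT. The evidence is thin enough that a small effect remains possible.

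She should assay both lots fluorimetrically after buffer exchange, dividing blank-corrected thiol by protein molarity, about 77 µM. She should then attempt the replication with thiol-rich material, running Prolastin beside it in every donor.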